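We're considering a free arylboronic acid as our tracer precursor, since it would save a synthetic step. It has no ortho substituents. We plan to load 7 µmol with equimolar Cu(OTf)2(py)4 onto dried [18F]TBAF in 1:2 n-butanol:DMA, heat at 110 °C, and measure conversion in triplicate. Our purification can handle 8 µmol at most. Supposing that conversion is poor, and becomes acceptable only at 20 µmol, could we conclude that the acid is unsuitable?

You would be judging a starting material under just one mixing sequence, in which the mediator encounters both reactants together. Where a mediator benefits from associating with one reactant beforehand, leaving out that stage can make the other seem necessary in large excess. Triplicates won't expose this, because all three share the omission.

That is what can happen with pinacol boronates. Letting copper and fluoride stir alone can roughly double conversion at low loading, probably by forming a complex that helps the aryl group move onto copper. The evidence is narrow, and I can only suspect that a free acid behaves similarly. If it does, your curve would exaggerate the loading needed, and you would discard a usable precursor. All you could conclude is that the acid falls short when mixed your way.

So try a copper–fluoride pre-stir before going to 20 µmol. Take up the dried [18F]TBAF in 200 µL n-butanol, add about 4.9 mg of copper complex in 100 µL DMA, and stir for 5 minutes at room temperature. Follow with 7 µmol of the acid in 300 µL DMA, then heat for 10–15 minutes. Run this in triplicate beside your original order, with matched heating times. If it helps, measure the whole loading curve with the pre-stir before ruling on the acid.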